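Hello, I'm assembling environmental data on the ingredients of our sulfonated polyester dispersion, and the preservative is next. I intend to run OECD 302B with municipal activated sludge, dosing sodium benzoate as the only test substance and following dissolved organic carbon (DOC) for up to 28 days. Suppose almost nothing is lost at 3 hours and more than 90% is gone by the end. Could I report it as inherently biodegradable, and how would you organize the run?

Run the ordinary DOC test, and report that result as a pass. DOC misleads when carbon leaves solution without being mineralized. A soluble sulfonated polyester can do this in activated sludge even after passing the 3-hour adsorption check, which is why soluble polymers need oxygen uptake measured too. Your vessels receive only sodium benzoate. Sludge readily oxidizes it, and it passes by both oxygen uptake and DOC, so DOC gives the right verdict.

Suspend washed sludge in mineral medium at 2.5–4 mg solids per mg DOC. Set up the test vessels with the usual sludge blanks and reference, and keep them aerated in darkness or diffuse light at the guideline temperature. Take filtered samples at 3 hours and at intervals through the run.

Subtract the blank from each reading, then calculate percentage loss as 100 × (1 − DOC at sampling / DOC at 3 hours). The threshold is 70%. With the figures you describe and the normal validity criteria met, enter the preservative as inherently biodegradable under OECD 302B.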